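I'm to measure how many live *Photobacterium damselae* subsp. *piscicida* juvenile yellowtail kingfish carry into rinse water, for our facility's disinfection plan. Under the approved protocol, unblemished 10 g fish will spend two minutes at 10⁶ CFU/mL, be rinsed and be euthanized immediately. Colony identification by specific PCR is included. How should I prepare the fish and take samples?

Ordinary skin bacteria could inflate my counts, but the PCR will tell them apart.

What catches my eye is the brief exposure of an intact surface, since agents that stay outside leave the interior unaffected. Fungal walls soaked in a signal-boosting chemical can give no boost until ground, probably for that reason. Kingfish skin probably excludes this bacterium too: short baths cause little, erratic mortality even at 10⁷ CFU/mL, so survival trials use a 1–2 mm tail cut under anesthesia.

Entry may be just as poor in my fish. But I'm counting what washes off the outside, before any disease could develop, so failure to infect can't change my answer. I'll dip them as they are, rinse each in a measured volume of sterile seawater, plate dilutions promptly and report confirmed CFU per fish.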